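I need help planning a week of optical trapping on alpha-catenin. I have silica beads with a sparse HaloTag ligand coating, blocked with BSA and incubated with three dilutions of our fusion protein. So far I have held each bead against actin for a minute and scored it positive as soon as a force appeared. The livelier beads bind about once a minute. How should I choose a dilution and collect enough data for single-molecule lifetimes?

Change your scoring before choosing a dilution. A first event may come from catenin stuck to the BSA, which probably leaves the bead when loaded. Scoring it positive overstates activity and can add falsely short lifetimes.

1. Prepare a parallel batch that lacks only the HaloTag ligand. Give it the full fusion protein and identical handling. The frequency of this artifact is not established, and this batch will show yours.

2. Require two separate loaded events per positive bead. List beads with just one separately, retain them among those tested, and omit their lifetimes. The ligand-free batch should almost never pass. Otherwise, strengthen the washes or the cutoff.

3. Extend the search to six minutes, verifying contact throughout. At event rate k and search time T, you miss a real molecule with probability exp(−kT)(1 + kT). At your rate, that is about 74% after one minute and under 2% after six.

4. Choose the dilution where about 10% pass. Record tens of events per positive bead, and fit only beads that always let go in one step. Those with stepwise release still count as positive.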